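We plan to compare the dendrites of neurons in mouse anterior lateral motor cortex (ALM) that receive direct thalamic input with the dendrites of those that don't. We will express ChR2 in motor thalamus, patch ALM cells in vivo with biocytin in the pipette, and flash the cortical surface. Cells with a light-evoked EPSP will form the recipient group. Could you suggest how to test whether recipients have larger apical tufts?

Fix the grouping before you trace anything. An EPSP can probably also reach your cell through spiking neighbours, so your recipient group could include unconnected cells and blur any difference in tufts.

In mouse motor cortex in vivo, topical tetrodotoxin (TTX) removes late light-evoked EPSPs and spares early ones. Use that to build your groups.

1. In a calibration set, deliver 2 ms, 20 mW pulses in a 400 µm spot. Measure latency from light onset to 10% of the EPSP peak.
2. Apply 1 mM TTX to the craniotomy, confirm spike block and stimulate again. Count survivors as connected.
3. It is less certain that you can do without 4-aminopyridine (4-AP), so add 100 µM alongside TTX in several cells that lost their EPSP. Omit it thereafter if early responses survived and nothing returns. Otherwise, calibrate with both drugs.
4. Check that a pre-drug latency of 5 ms, the ALM cutoff, divides the groups. Overlap means continuing with pharmacology.

With clean separation, classify the remaining cells drug-free under identical light. Compare tuft length between inferred recipients, with onsets below 5 ms, and the rest, treating mouse as a random effect.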